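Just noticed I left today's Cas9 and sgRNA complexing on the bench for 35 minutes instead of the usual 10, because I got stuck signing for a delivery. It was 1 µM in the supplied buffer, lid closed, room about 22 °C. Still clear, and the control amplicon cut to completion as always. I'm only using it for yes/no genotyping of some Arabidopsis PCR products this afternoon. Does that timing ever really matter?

Not at that scale, so go ahead with your genotyping. Ten minutes is simply enough time for the complex to form, and 35 minutes at 22 °C is well within normal practice. Cas9 is more stable with its guide bound, and your fully cut control shows that this batch is active.

Timing mainly matters if you cut assembly to a minute or two, which can leave loading incomplete, or leave the complex warm for many hours, especially when it's very dilute. Even then, a modest loss would affect rate measurements well before a yes/no digest with excess enzyme.

Keep the tube on ice until this afternoon and use your usual amount and digestion time.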